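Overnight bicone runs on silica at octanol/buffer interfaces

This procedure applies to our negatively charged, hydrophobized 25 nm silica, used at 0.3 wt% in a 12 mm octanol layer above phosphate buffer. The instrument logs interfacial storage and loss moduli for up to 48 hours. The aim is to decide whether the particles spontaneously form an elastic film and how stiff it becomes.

1. Prepare dispersions in dry, partly wet and saturated octanol, plus dry octanol over buffer. Dissolved water can make silica aggregate and fall onto the interface, raising the modulus without adsorption. Presaturation may therefore worsen the problem, and single-particle Stokes estimates miss it.

2. Record haze and supernatant concentration for 48 hours. Use the cell's material and a 12 mm oil depth, because plastic tubes may hide settling.

3. Calculate the deposited monolayers as N ≈ ΔcH/(0.6ρd), from mass concentration lost Δc, oil depth H, particle density ρ and diameter d. Even a 1% loss here amounts to roughly nine layers.

4. If water speeds settling, use dried oil and analyze only data preceding appreciable deposition, since later sweeps probe sediment. Set this cutoff yourself, as the supporting evidence is indirect.

5. Check adsorption by pendant drop at several pH values against a particle-free blank, ideally including positive particles as a control. Lower tension supports adsorption once impurities are excluded.

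6. Record haze, unchanged tension and no plateau together as probable sedimentation. Sparse adsorption remains possible because it barely affects tension.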